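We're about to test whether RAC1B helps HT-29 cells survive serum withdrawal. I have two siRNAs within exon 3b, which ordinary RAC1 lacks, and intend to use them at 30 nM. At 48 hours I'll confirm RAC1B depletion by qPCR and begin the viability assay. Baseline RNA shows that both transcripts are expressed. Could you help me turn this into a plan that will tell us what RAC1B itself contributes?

Treat ordinary RAC1 as an unknown in every transfection. Lacking exon 3b doesn't guarantee that it stays at control levels. Untargeted isoforms often show repeatable increases or decreases, depending on the siRNA and generally smaller than the target's change. A survival difference could therefore reflect RAC1B, RAC1 or their balance. This expectation rests on few genes, so pilot it in HT-29.

1. Expand to four separate siRNAs if that short exon permits. Include RAC1-selective siRNAs, a pool against both forms, a non-targeting control and an independent control transfection.

2. Measure RAC1B, ordinary RAC1 and a common region for each condition. An assay spanning the exon 3–4 junction distinguishes ordinary RAC1.

3. Convert to 2^(−ΔΔCt), and tabulate both levels and the RAC1B/RAC1 ratio shift. Trust changes that exceed control scatter and recur over three independent transfections.

4. Retain siRNAs that reduce both RAC1B and the ratio, then plot viability against all three values.

You can best credit RAC1B if the survival effect holds whether RAC1 rises or falls, and differs from that of RAC1 knockdown.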